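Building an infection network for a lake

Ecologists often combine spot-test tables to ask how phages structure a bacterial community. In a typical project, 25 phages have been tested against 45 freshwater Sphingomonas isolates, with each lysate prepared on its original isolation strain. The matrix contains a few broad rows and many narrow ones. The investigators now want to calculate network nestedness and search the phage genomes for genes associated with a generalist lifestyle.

Both analyses treat each row as a trait of a phage genome, yet each row also reflects the bacterium that produced the lysate. Another producer can shift spot range severalfold, even from around 10% to 70% of a panel. Apparent specialists may become generalists, rearranging the network and misleading the gene search.

First, regrow every plaque-purified phage on at least two permissive hosts, shared across as many phages as possible. Give each combination its own row. Do this even when the hosts have matching restriction-modification genes, and even if stocks are CsCl-purified and identical in sequence. Host-dependent methylation, the suspected cause, could pass all those checks unnoticed.

Second, spot the stocks side by side at equal titre in triplicate, recording zones as clear, turbid or absent. Compare each phage's rows by Dice similarity, 2c/(a+b), where a and b count inhibited isolates and c counts those in common.

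Third, calculate nestedness separately for each producer, and seek gene associations only among stocks sharing one. For untested combinations, estimate the shift from other phages grown on the same two hosts. Failing that, carry severalfold uncertainty into the analysis.

Fourth, investigate discordant rows. Retest gradient-purified stocks to exclude soluble inhibitors, and sequence both for mutations or contaminating prophages. Passage each through the other host, since a range that follows the latest producer indicates a reversible, non-genetic effect. Claiming methylation also requires comparing modifications in native phage DNA.

Finally, check links by plating dilutions, because concentrated lysates can clear lawns without replicating. Report efficiency of plating as the titre on the test isolate divided by the titre on a common reference.

Evidence for the largest shifts is limited and counts turbid spots as positive, so it supplies no general correction factor. Where isolates resist through lack of receptors, the paired rows should differ little.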